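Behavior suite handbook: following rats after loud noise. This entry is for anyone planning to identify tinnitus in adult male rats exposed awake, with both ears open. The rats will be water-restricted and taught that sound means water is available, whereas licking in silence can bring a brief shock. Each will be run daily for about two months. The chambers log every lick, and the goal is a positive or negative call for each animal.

People commonly unplug the shocker after exposure to protect the signal, then score against baseline. But shams exceed that cutoff in shock-free sessions a week or more apart, creating false positives. This rests on few animals, and either absent shock or absent practice could be responsible. Daily testing without shock isn't established, so proceed as follows.

1. Shuffle 200 sound trials across five bands with 50 silent trials, all 8 seconds long. Reward every third lick during sound only, so that silence never pays.
2. Keep the shock mild by finding the lowest 1-second current that breaks spout contact, typically 0.25–0.75 mA. Spare the first 2 seconds of silence.
3. Finish training with at most half of silent licks shocked, up to ten per session. **Keep this schedule and current after exposure.** Shams stay suppressed on it, while many exposed rats keep licking through seven weeks.
4. Run trained shams on identical settings and days, because they show whether the cutoff still holds.
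5. Score silent licks by preceding band. Discard lick-free runs starting with a sound trial, since idleness resembles suppression.
6. Require an average of at most one lick per silent trial in every band over four baseline sessions. This sets the cutoff.
7. Expose twice, a week apart, for 2 hours at 8–16 kHz, using 105 then 110 dB SPL. Expect about half to remain positive.
8. Check that sound-trial licking is unchanged and hearing thresholds have recovered in all exposed rats, since changes in either would confuse the scores.
9. Confirm that negative rats can still respond, using salicylate (350 mg/kg intraperitoneally) and a saline control. Only salicylate pushes them past the cutoff at three hours, though this cannot exclude weaker tinnitus masked by relearning.
10. Base calls on weeks five to seven, because nearly all exposed rats start positive. If shams stay within the cutoff, call rats consistently above it in any band positive. Otherwise, judge them against the time-matched sham range.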